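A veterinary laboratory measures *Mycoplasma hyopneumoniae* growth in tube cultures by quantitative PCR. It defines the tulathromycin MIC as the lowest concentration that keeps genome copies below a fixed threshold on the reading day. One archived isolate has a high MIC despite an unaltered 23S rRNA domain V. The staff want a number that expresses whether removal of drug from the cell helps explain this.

A hasty result would credit the whole MIC drop after adding a pump inhibitor to efflux. To see why that fails, assume exponential growth:

ln(N/N₀) = r × t × g × f(a × C).

Here N/N₀ is the fold increase in copies, r the untreated growth rate, and t time. C is antibiotic concentration, a is relative accumulation, and f and g are the fractions of growth rate left by antibiotic and inhibitor respectively.

At the threshold, ln(N/N₀) = L, so:

f(a × MIC) = L/(r × t × g).

Blocking pumps raises a and lowers the MIC. Reducing g also lowers it. Thus R = MIC without inhibitor / MIC with inhibitor isolates accumulation only when g = 1.

Reserpine at 20 µg/mL, though used in other mycoplasmas, violates that condition in *M. hyopneumoniae*. Begin with 5 µg/mL, which can preserve growth yet give R in the hundreds.

Evidence beyond one lineage is lacking, so verify g. Compare solvent-matched, antibiotic-free cultures at 0, 5, 10 and 20 µg/mL. Accept the highest dose with undelayed color change and unchanged daily colony counts over 96 hours, going lower if none qualifies. A reproducible R ≥ 4 then suggests efflux, while R = 1 may reflect incomplete blockade.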